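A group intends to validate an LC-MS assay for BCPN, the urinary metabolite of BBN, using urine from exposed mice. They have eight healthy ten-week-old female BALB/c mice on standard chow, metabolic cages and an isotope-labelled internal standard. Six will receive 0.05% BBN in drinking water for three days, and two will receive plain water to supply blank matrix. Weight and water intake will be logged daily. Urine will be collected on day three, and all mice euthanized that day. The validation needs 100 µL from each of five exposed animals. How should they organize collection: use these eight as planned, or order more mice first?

The requirement is 100 µL from each of five animals, and a healthy adult mouse typically passes something like 0.5 to 1.5 mL of urine a day. Small BALB/c females may be toward the low end, and a metabolic cage loses some to the funnel and to evaporation. Even so, a collection spanning the final 24 hours should usually yield a few times what is needed. With six exposed, one poor sample can be tolerated, so two would have to fail before the group fell short.

Losing animals to treatment is unlikely. BBN is a bladder carcinogen, but 0.05% in water is a conventional concentration that mice tolerate for weeks, and tumours take months to develop. Three days gives no reason to budget for that kind of attrition. Reduced drinking could lower urine output, but it would have to be substantial to erase the volume margin, and the daily weight and intake records would already reveal it.

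Nor should the short exposure leave them without analyte. BBN is rapidly oxidized to BCPN and excreted, so mice still drinking it on day three should have readily measurable urinary levels. Concentrations will differ between animals, which is acceptable when the purpose is to validate a measurement and no treatment effect is being estimated.

The two controls should together supply roughly a millilitre or more of blank urine. That goes a long way in an LC-MS assay using small, diluted aliquots, and the labelled internal standard helps compensate for differences in matrix between animals. Two donors wouldn't support a broad survey of individual blank matrices, but that isn't part of the stated requirement. Extra mice would thus add delay and animal use against only a small residual risk.

They should use these eight as planned, housing them individually in the metabolic cages for the final 24 hours with their assigned water, and euthanizing them once the day-three samples are collected.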